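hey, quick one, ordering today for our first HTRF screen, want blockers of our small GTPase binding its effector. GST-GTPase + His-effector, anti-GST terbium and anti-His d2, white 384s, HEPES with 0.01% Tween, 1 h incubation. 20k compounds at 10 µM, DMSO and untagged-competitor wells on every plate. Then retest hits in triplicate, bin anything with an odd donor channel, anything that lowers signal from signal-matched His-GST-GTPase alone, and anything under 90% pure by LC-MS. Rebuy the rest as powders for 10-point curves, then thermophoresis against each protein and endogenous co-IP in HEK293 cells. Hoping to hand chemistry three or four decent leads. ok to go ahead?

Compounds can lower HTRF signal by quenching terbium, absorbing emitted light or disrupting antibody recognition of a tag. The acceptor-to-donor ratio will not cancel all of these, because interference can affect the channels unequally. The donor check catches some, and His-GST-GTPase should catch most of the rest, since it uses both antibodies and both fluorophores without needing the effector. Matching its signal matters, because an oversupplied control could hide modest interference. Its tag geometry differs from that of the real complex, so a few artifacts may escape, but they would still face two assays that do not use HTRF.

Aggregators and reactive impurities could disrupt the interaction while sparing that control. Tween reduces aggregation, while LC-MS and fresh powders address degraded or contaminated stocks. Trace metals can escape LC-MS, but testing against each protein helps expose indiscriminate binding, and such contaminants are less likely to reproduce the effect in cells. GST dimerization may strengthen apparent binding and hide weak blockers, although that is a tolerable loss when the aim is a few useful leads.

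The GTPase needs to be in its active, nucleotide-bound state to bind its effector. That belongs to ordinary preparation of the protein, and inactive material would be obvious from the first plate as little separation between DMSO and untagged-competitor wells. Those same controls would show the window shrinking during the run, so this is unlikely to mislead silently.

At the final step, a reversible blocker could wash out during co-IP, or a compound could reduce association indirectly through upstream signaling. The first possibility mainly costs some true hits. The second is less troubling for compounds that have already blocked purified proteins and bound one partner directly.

False positives are thus well covered, but could a true hit be lost before it reaches those assays? The rejection rule assumes that a GTPase binder cannot affect His-GST-GTPase signal, although that construct carries its binding site. Binding could alter tag geometry or the arrangement of GST-linked dimers, reducing energy transfer with no effector present. How often is uncertain, but the rule would silently remove some of the most valuable compounds, and a control lacking the target would catch detection artifacts just as well.

Order today, but include His-GST and make it the rejection control, run alongside His-GST-GTPase with matching concentration, antibodies and buffer. Discard hits that lower the tag-only signal. Retain those that lower only the GTPase-containing control as candidates, and judge them by thermophoresis against GST-free GTPase and then co-IP.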